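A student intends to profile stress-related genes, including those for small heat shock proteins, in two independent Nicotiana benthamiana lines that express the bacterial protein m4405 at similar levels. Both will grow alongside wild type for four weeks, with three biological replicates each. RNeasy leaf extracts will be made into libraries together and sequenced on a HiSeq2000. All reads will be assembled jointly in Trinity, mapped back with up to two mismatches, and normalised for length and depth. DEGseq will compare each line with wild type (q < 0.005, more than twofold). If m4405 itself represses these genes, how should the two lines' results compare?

I'll start with harvesting, since warm hands or lamps can induce small heat shock transcripts within minutes. To mimic repression, though, that would have to affect wild type selectively, which is unlikely with plants grown together and promptly frozen. The RNeasy guanidinium buffer stops transcription and RNases, while its silica column and ethanol washes mainly lose RNAs below about 200 nucleotides, well short of these messages. Fragmentation, amplification and the flow cell introduce sequence biases, but libraries made together share them.

Next I wonder about similar gene copies in this allotetraploid. Trinity may merge them, and two mismatches permit cross-mapping. With one reference and one genetic background, that could blur which copy changed, but would hardly create a twofold fall in both lines. DEGseq understates biological variation, so borderline calls may differ, though it won't manufacture a large, consistent decrease.

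If m4405 represses these genes, I expect both lines to show lower expression than wild type for largely the same genes, including the small heat shock genes, by broadly similar amounts. The significant lists need not match exactly near the cutoffs. A strong decrease confined to one line would instead suggest an insertion or tissue culture effect.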